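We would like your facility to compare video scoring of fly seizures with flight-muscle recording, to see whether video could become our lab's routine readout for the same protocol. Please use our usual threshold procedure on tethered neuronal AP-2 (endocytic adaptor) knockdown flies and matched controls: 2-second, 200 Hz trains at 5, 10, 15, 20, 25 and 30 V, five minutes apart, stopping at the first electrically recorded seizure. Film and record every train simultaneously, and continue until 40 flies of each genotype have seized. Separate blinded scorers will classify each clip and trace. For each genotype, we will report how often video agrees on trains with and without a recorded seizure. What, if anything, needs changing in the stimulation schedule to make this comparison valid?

I need to work out whether this schedule could distort agreement between video and muscle recording on the same train. My first concern is carry-over, since earlier trains could alter the response to later ones, and AP-2 knockdown may slow vesicle recycling enough that five minutes gives incomplete recovery. That would matter for estimating a naive seizure threshold. Here, though, both methods observe the same event with the same history, and video is intended for this very protocol. Longer rests or shuffled voltages would test it under conditions the lab won't use.

Could the knockdown weaken movement, so that an electrical seizure is hard to see? It could, and stimulus-driven movement could also resemble a seizure. But those are the failures this comparison should reveal, and reporting by genotype, separately for trains with and without a recorded seizure, will expose them. Both readouts could miss central activity that never reaches muscle, but the aim is only to replace the muscle recording.

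Next I consider the stopping rule. It yields 40 positive trains per genotype, each from a different fly. Agreement on 36 would have a 95% interval of roughly 77–96%, which is informative. Negative trains come from earlier steps and from flies that never seize. A very susceptible genotype would supply fewer, limiting precision, but adding weaker trains would only pad the count with easy negatives outside routine use. A video-led procedure might continue after a missed seizure or stop early on a false one, yet both initial errors are captured here.

Stopping also means that a fly's last train is usually the positive one, which could tip off someone viewing its whole series. The scorers are separate and blinded, however, and concealing clip order is part of that blinding, with no bearing on how the flies are stimulated.

I would leave the stimulation schedule unchanged and run the comparison as proposed.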